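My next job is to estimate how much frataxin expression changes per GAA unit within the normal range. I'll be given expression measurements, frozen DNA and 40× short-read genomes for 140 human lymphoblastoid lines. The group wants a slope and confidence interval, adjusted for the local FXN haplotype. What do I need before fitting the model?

Most people would run HipSTR and regress expression on the longer allele. I can't trust that predictor. At this Alu-embedded repeat, HipSTR often returns just the short allele in carriers of a longer normal one, although both fit within a read. The lines that should anchor the upper end of my regression could land at the bottom. ExpansionHunter also disagrees with long-read amplicons here, so swapping callers won't settle it.

Could I remeasure only the lines called long? That would leave the false homozygotes in place. I need new lengths for all 140.

I'll amplify the repeat by long-range PCR, check the products on a gel and purify them for nanopore sequencing. I'll aim for roughly 3,000 reads across the repeat per line, all basecalled with the same model, then run TRGT and examine the reads behind any odd calls. Deep coverage can still be systematically off, so a subset goes for fragment analysis before I treat the counts as exact.

The genomes will supply my SNP haplotype covariate, and the regression will wait for the amplicon lengths.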